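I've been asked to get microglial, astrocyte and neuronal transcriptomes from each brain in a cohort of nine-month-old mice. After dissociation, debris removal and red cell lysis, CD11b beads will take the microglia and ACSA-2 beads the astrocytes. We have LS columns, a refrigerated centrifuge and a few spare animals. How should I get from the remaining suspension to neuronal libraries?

Myelin clogging the columns comes to mind first, but debris removal should deal with that. The harder part is that my third population is a remainder. The natural next step, a non-neuronal antibody cocktail, is yet another subtraction, and subtraction keeps every cell that carries too little label, whatever its identity.

Neither glial selection targets endothelium or oligodendrocytes, so their removal would rest on the cocktail. Any that escaped would dilute the neuronal reads and put vascular or myelin genes on my neuronal list. The cocktail gives some labs at least 90% purity and leaves others many such cells, for unknown reasons. I need to check ours.

I'll run a spare brain and measure Pecam1, Cldn5 and Olig2 against Map2 by RT-qPCR. Cells in 80 µL of cold buffer get 20 µL of cocktail for 5 minutes, then 20 µL of anti-biotin beads for 12 minutes, before the column. If endothelium persists, I'll add 10 µL of CD31 MicroBeads with those beads and retest, since that fix is thinly supported. If oligodendrocytes persist, I'll try anti-O4 beads before the cocktail.

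Recovery could be anywhere from about 24,000 cells to 450,000 or more. If my pilot gives under roughly 100 ng of RNA, all three fractions will get the same low-input library method.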